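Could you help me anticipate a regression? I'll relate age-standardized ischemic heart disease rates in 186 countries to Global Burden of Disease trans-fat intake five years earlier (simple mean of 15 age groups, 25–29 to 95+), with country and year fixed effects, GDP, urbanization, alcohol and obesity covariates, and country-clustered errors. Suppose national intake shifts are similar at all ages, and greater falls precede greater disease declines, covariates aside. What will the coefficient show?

One way to get a misleading coefficient despite sensible controls would be through the exposure average, which gives people over 95 the same weight as those aged 25–29. To distort the result, though, intake in the oldest groups would have to move differently from intake in everyone else. You have specified similar shifts at all ages, so simple and population-weighted means will change almost identically. Their stable difference in level is absorbed by the country fixed effects.

The other thing those effects cannot remove is country-specific change that accompanies trans-fat reduction, such as falling smoking or better cardiac treatment. That could plausibly account for part of the slope and limits a causal reading, but it does not erase the association you are estimating. Your included covariates would have to explain nearly all of the shared movement to remove it, and nothing given suggests that.

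Expect a positive coefficient: countries whose intake falls more than the common trend will show larger declines in ischemic heart disease five years later. Falls in both variables give a positive slope. Its size and precision will depend on the data, and population weighting of the age groups should barely change it.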